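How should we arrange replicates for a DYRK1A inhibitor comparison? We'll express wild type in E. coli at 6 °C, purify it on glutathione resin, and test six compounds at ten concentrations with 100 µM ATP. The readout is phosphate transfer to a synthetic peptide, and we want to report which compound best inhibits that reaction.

Best answer: Enzyme made in the cold may have missed early maturation steps, which matters if the reaction being measured depends on them. That is probably why this preparation gains no p-Ser97 with ATP, and why assays of that site use cold-expressed Y319E or Y319D.

Your protein will presumably be just as unresponsive at Ser97, but you are measuring a peptide. Cold-expressed wild type phosphorylates peptide about as well as the mutant does, so you have the activity that your question requires.

Go ahead with wild type. Put duplicate wells at each concentration, include vehicle and no-ATP wells on every plate, and repeat on three days. Fit a four-parameter logistic curve to each day's data, then compare the mean log IC50 values for peptide phosphorylation.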